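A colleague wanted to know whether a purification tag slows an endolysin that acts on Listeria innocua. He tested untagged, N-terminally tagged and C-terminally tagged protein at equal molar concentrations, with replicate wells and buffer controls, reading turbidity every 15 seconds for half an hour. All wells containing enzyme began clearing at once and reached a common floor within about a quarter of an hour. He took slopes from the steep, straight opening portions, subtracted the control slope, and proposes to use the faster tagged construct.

The thing to check in such a comparison is whether the recording outlasted the slowest protein. A modified endolysin can show almost no effect for an hour or longer and then lyse cells quickly. When a trace is still flat or only beginning to bend as the reader stops, its early slope can make a working enzyme look inactive. The remedy in that case is a run of three hours or more, with the delay and the maximal rate given separately.

In his experiment, all three proteins started clearing immediately and reached the floor with about half the run to spare. No late phase remains to be discovered, and the opening slopes already capture the steepest decline. A longer recording would only extend the final plateau, while a sigmoidal fit would try to estimate a lag too short to resolve.

His analysis is sound as it stands. He should express each corrected slope relative to the untagged enzyme, show the spread among replicates, and proceed with the faster tagged construct.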